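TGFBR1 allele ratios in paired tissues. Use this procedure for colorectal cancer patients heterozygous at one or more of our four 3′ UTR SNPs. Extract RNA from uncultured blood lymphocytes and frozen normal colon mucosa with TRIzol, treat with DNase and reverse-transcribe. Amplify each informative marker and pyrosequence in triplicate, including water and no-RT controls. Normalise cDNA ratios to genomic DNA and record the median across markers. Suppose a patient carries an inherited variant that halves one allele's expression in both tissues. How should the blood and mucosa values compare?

Each measurement compares two alleles within the same RNA sample. Differences between blood and mucosa in total TGFBR1 expression, RNA yield or reverse-transcription efficiency therefore affect both alleles together and largely cancel. Cell composition also matters little when the variant halves expression in both tissues.

Genomic normalisation corrects unequal amplification or pyrosequencing response, but cannot correct errors specific to RNA. Contaminating DNA would pull the ratio towards one, possibly more in one tissue. Even if it supplied a tenth of the template, however, a ratio of 0.50 would rise only to about 0.54, and the DNase treatment and no-RT controls address this. Frozen mucosa may also yield more degraded RNA. Both alleles should degrade similarly, so this mainly adds scatter, becoming serious only when very few amplifiable copies remain.

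The median across markers needs some care. The weak chromosome may carry the numerator base at one SNP and the denominator base at another, giving 0.5 and 2 for the same imbalance. Combining those two without orientation would give 1.25. This would affect both tissues equally and so preserve their agreement, but it could conceal the size of the imbalance. Ratios should be oriented to the same haplotype, or expressed as fold imbalance, before taking the median, using the same markers in both tissues.

Blood and mucosa should agree within assay error, with each showing about a twofold imbalance in the same direction. At each informative marker, the normalised ratio should be near 0.5 in both tissues if the weak allele is the numerator, or near 2 in both if it is the denominator. This corresponds to transcript shares of about 33% and 67%.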